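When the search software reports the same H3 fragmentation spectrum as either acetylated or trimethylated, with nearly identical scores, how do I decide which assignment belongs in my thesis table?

Decide from the fragment mass errors, since the scores can't separate these. Acetylation adds 42.0106 Da and trimethylation adds 42.0470 Da. That 0.0364 Da gap is only about 2.4 ppm on intact H3, but 36 ppm on a 1,000 Da fragment.

Open the raw spectrum and find the smallest fragments containing the modified residue. Calculate their errors under both assignments and compare them with unmodified fragments in the same scan. The right assignment will share their error, usually within a few ppm. Look for two or three agreeing ions, including some that bracket the site. Searching again at 10 ppm or tighter often breaks the tie, provided the fragments were measured at high resolution.

With HCD or CID, a 59.073 Da loss of trimethylamine supports trimethylation, while an ion at m/z 126.091 supports acetyllysine somewhere in the precursor. Absence of either proves little. For peptides, the acetylated form also generally elutes later on reversed phase. If you see evidence for both, consider co-isolated forms, since K9 and K27 commonly carry either mark.

If the data are low resolution or the key fragments are missing, reacquire at high resolution or compare with synthetic peptides. Until then, enter it as "+42 Da, acetyl or trimethyl, unresolved", and add a column giving the evidence for each assignment.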